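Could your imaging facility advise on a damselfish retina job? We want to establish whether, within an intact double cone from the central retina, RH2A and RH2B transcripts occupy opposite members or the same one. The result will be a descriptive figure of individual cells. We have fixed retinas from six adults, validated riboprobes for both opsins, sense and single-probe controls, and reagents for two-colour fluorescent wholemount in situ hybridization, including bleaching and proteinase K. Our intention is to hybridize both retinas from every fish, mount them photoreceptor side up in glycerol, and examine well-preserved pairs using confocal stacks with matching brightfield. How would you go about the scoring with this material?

Opsin transcripts lie mainly in the inner segment and around the nucleus, so the relevant observation is which cell body contains each signal. With the retina mounted photoreceptor side up, the two members of a double cone generally appear side by side in cross-section. They are several micrometres across, comfortably within confocal lateral resolution, and matching brightfield shows their outlines independently of the probes.

A tilted pair could place one member above the other and mimic coexpression in a projection, but the stacks allow each to be followed through individual planes. Neighbours from different double cones could be mistaken for partners, but well-preserved pairs are recognisable by their shared, flattened boundary. Pigment is dealt with by bleaching, and cells disrupted by proteinase K fall outside the intact pairs being examined.

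RH2A and RH2B are related sequences, making cross-hybridization another conceivable source of double labelling. The probes are already validated, however, while single-probe controls reveal channel bleed-through and sense controls establish background. Uneven penetration might leave some members blank, which would matter for estimating prevalence, but an uninformative pair does not undermine clear localisation in another. Likewise, regional variation and the dependence between two eyes of one fish pose little difficulty for a descriptive figure confined to central retina. Six adults are enough to show whether the arrangement recurs.

The material can therefore be processed as intended and scored directly. Identify intact central pairs in brightfield, outline both members, and step through their inner segments, recording each member as RH2A, RH2B, both or neither against the control background. Call a pair opposite when each member carries a different single signal, and call coexpression when both signals lie within one outline through consecutive planes. Pairs showing only one transcript are recorded as such. For the figure, show representative pairs of each arrangement observed as separate channels, a merge and brightfield, with a side view from the stack, and state in how many fish each was seen.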